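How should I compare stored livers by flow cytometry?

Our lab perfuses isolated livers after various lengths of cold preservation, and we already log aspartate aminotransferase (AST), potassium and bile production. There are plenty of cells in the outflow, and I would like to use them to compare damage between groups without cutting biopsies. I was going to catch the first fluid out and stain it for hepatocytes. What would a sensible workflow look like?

Take your sample from perfusate that has recirculated for the entire run. This matters more than anything you do at the cytometer. After severe cold ischemia, intact hepatocytes mostly appear later in perfusion, so their share in the first fluid can be nearly an order of magnitude below that of a moderately injured liver. Your worst group could look almost healthy.

At rat scale, send the first 100 ml to a separate vessel, then circulate about 400 ml for three hours at 21 °C. Use identical timing and pressure limits throughout. Collect the mixed fluid before rinsing, and spin it at 200 g and stain within an hour.

Among whole nucleated cells, count those positive for ASGR1 and negative for both CD45 and SE1. Divide by all nucleated cells and multiply by 100. Give raw counts as well, since total shedding drops with injury.

The score should climb with AST and fall as bile output rises. Check that in your own hands, because the approach rests on sparse rat evidence and cannot tell you whether an individual organ is viable.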